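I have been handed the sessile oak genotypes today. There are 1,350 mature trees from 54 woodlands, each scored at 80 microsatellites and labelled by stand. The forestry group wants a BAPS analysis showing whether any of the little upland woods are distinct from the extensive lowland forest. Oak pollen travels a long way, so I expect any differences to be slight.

Slight differences in a few small woods are just what a search over this many trees can overlook. My instinct is to allow 15 clusters, but the upper limit also sets how fine the initial partition is. Repeated coarse starts could all bury the upland trees in the same way.

I therefore need a score to aim for. I will cluster whole woodlands ten times with a limit of 30 and note the highest log marginal likelihood. That arrangement is also a valid arrangement of single trees, so with unchanged trees, loci and model, any tree-level result scoring lower has missed the optimum.

Then I will run replicated tree-level searches with limits of 100, 300, 500 and upward, until the score has at least reached my target and levelled off. No particular limit is established as sufficient, so the scores must guide me. If the software accepts a starting partition, I will try the woodland solution too. I will keep whichever scores best, compare memberships, and check relatedness before calling any wood distinct.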